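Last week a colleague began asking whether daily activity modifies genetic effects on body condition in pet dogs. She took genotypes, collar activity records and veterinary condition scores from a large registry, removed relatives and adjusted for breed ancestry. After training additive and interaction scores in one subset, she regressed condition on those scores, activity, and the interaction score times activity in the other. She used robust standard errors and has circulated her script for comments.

This script could mistake the direction. Activity is heritable, and if body condition modifies its genetic effects, recorded activity smuggles the outcome into the product. Robust errors do not repair a biased coefficient.

She should derive an additive activity score from the training dogs, verify that it predicts activity in the others, and refit:

Condition ~ additive score + recorded activity + interaction score + interaction score×activity score + covariates.

She should test that product, then repeat the scans and test with activity as the outcome. A signal appearing only with recorded activity stays unresolved, because the replacement test has less power.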